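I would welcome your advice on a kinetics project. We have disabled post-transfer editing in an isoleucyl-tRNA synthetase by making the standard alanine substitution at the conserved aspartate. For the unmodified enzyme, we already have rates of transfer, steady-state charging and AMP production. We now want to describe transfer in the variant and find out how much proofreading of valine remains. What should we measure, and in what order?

Establish the variant's own synthesis rates first. Distance between the two sites does not protect synthesis from this substitution, so your existing values could be severalfold too high.

For transfer, provisionally assume a threefold drop if yours is a eukaryote-like bacterial enzyme, and otherwise anything from no drop to fivefold. These guesses rest on little evidence, so test them. React the preformed enzyme-adenylate with limiting labelled tRNA for three wild-type half-lives (t), and separately for forty. The blank-corrected ratio of the two yields, f, gives k = −ln(1 − f)/t. Take five points, starting at a quarter of 0.693/k and doubling each time. Fit an exponential, checking for completion and an unchanged k with twice the enzyme. Do this for both isoleucine and valine.

Then measure steady-state AMP and valyl-tRNA formation side by side in the variant. A fall in AMP relative to wild type could reflect slower turnover as well as lost editing. Roughly equal rates mean no detectable pre-transfer editing. Otherwise, its rate is k(AMP) − k(aa-tRNA), and omitting tRNA shows whether it depends on tRNA.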